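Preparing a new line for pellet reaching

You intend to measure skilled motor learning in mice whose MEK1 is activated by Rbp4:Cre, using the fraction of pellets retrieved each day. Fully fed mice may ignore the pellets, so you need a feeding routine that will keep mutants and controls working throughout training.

Problem: Routine mild restriction can, on anecdotal evidence, end in illness and death in these mutants. The driver also recombines in liver, and their livers are enlarged, but why they die is unresolved.

Action: Confirm that the mice are healthy while freely fed, and set humane endpoints. Limit fasting in both groups to 2-4 hours before a single daily 5-minute session. Both learn within five days. Since this may or may not reduce deaths, weigh and inspect them daily. If mutants sicken, restore their food and discontinue fasting.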